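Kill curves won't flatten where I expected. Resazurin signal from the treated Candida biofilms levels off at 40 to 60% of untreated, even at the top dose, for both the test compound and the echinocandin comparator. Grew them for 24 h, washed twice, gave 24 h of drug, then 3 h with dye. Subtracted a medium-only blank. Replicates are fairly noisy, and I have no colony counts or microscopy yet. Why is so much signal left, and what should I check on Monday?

Much of that signal is probably real, since established biofilms tolerate drugs and even echinocandins often leave metabolically active cells. However, three hours with dye may saturate your untreated wells, inflating the treated percentages.

On Monday, read the dye every 15 to 30 minutes and compare slopes in the linear range. Include cell-free drug wells for chemical reduction, and amphotericin B at about 16 µg/mL and ethanol-killed biofilms to show how low the signal can go. Wash gently and avoid edge wells to cut the noise.

Then scrape, disperse and plate parallel wells from before and after treatment. Unchanged counts mean growth arrest, while a large drop despite high signal implicates the assay. Extend the dilutions downward too, because echinocandins can work better at intermediate doses.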